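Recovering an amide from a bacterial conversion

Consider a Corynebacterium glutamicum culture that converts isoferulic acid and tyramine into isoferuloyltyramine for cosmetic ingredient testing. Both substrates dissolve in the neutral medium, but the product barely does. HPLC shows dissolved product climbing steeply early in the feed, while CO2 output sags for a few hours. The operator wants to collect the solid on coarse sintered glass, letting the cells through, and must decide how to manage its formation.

Add no seed crystals. Let the product supersaturate and precipitate by itself, confirm that respiration recovers, and filter the broth on harvest day. Seeding is conventional, but with the related feruloyltyramine in live E. coli, it removes the concentration spike while worsening filtration. It neither prevents the respiration dip nor raises the titer. The evidence is limited, and some related amides clog filters even unseeded, so test each new product and host. Try seeds only if unseeded broth fails, comparing filtration time and recovery against an unseeded control.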